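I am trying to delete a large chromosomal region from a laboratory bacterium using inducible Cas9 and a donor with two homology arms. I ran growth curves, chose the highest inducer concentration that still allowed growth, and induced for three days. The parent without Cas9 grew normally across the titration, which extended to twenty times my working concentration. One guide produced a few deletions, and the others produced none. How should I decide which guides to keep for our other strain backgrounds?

Keep them all until you have tested them with a short, strong induction. Your growth curves show how much Cas9 the cells tolerate continuously, but editing only requires them to survive a brief exposure. At your mild dose, weaker guides may have had too little Cas9 to show any activity.

Grow each strain with selection and without inducer. Wash the cells into fresh medium containing about five times the growth-arresting concentration, staying below what the parent tolerates. Omit selection for any marker that repair removes. After one normal generation time, plate without inducer. Confirm deletions by PCR from outside the arms and by sequencing.

The evidence for this approach is limited, so run a few pulse concentrations beside uninduced and mildly induced controls. Choose the one with the best deletion frequency that leaves enough colonies.

Screen about 300 colonies per guide for a 95% chance of catching a 1% event. Your best guide will probably stay best, and some may still fail, but you will have better grounds for discarding them.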